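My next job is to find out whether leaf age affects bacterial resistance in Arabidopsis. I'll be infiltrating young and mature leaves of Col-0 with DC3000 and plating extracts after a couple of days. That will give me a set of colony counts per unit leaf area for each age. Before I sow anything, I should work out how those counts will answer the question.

Most people would compare wild-type counts and take a tie to mean equal resistance. But wild type can grow equally well at both ages while a coronatine-deficient mutant grows better in young leaves. Since not every lab sees this, I'll check it here. I'll infiltrate the two strains separately at OD600 0.0002, verify starting counts, and compare their young-minus-mature differences in mean log₁₀ CFU/cm² at 48 hours, testing the age × strain interaction. That doubles my samples, but I won't call the ages similarly resistant until I've run both strains.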